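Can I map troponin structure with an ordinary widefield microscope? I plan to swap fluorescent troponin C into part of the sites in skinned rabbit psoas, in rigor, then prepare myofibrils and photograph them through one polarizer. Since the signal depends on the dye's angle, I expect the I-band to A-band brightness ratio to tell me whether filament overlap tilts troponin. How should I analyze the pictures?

Best answer: That ratio mixes angle with dye abundance. Partial rigor exchange leaves psoas troponin C brighter in the I-band, even when its relaxed orientation is flat. Labs differ on this, so check your myofibrils: measure your widefield blur with tiny beads, apply it to a uniformly labeled model, and compare total intensity. Add polarizers to record all four pairings of excitation and emission along and across the myofibril. These yield P2 = (3⟨cos²θ⟩ − 1)/2, with θ the dye's angle to the axis. Overall brightness cancels, so judge tilt from P2 fitted with your blur.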